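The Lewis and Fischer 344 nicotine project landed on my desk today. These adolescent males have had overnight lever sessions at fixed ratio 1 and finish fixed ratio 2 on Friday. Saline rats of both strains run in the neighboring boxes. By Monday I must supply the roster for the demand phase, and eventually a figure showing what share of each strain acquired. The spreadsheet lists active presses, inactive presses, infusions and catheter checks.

The roster is the decision I cannot undo. Listing only rats with a clear lever preference would discard any that get plenty of nicotine by pressing both sides, and would shortchange whichever strain sorts out the levers later.

Monday's list will therefore include every patent rat with substantial intake. Overnight sessions can produce many infusions without drug, so a stock cutoff won't do. For each sliding three-day block, I'll use the same strain's upper 95% saline limit, mean + t × SD/√n (n controls, n − 1 degrees of freedom).

Rats above it with active presses at least double inactive have acquired already. The others above it get the first three demand sessions to reach that ratio. If they do, they join the figure and the curves as late acquirers, however much their consumption drops.

My figure needs bars for ratio 1, ratio 2 and the final tally. This practice rests on little evidence, so I'll score the controls identically for false positives and refit the curves without the latecomers.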